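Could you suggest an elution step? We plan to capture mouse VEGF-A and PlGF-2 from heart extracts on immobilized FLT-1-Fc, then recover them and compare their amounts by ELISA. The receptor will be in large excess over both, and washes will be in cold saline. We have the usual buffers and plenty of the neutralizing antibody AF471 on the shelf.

Competition during capture would worry most people, but your excess receptor deals with that.

I would look instead at having one recovery step serve two targets. You count only what comes off, so any preference in that step gets reported as a difference in the starting material.

AF471 may look like a gentle eluent, but on immobilized FLT-1-Fc it can remove mouse VEGF-A with no detectable removal of PlGF-2. The evidence covers one set of conditions, and the reason is unknown. You could end up calling the heart poor in PlGF-2 while it sits on your support.

Please don't assume that a neutralizer releases both just because their sites overlap. Load each ligand separately onto receptor-coated wells at 2 ng/ml for two hours. Follow with six hours of titrated antibody or isotype, ligand still present, then wash and detect what stays bound. Subtract background and take 1 − (antibody signal / isotype signal) as the fraction displaced. If PlGF-2 resists, validate another eluent on preloaded receptor, or skip elution and detect each captured ligand in place against its own standards.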